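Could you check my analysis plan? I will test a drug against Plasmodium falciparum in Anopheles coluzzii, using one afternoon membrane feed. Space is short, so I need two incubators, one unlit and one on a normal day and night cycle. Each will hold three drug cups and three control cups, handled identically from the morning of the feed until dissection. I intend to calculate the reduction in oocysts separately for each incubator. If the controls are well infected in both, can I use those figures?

Each incubator has its own controls, and that makes your plan sound. Dark enclosure before, during and after a falciparum feed increases infection frequency and oocyst numbers in A. coluzzii, even with feeding time matched and no detectable difference in meal size. Comparing unlit controls with lit drug cups would therefore be confounded. In your layout, lighting never coincides with treatment, so each estimate is valid for its own conditions.

Go ahead. Within each incubator, calculate 100 × (1 − mean drug count ÷ mean control count), and report both figures with their conditions.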